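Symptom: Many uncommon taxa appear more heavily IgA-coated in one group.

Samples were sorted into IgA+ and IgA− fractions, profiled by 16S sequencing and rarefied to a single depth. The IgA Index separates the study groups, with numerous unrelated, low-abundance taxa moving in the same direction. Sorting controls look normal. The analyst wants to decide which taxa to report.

Possible cause: The groups may differ in how deeply one fraction was sequenced relative to its partner. A plausible but unconfirmed explanation is that shallow libraries lose rare variants during denoising. Subsampling cannot bring them back, so those taxa look enriched on the deeper side.

Diagnosis: Return to the read totals preceding rarefaction and assign each sample rel_depth = log2(IgA+ reads / IgA− reads). Display it by group and batch. Assess its association with the index profiles using Euclidean PERMANOVA.

Remedy: Refit every taxon as index ~ group + rel_depth + batch + age + sex, keeping the false discovery rate controlled. Treat findings as unreliable if they vanish on adjustment or when zeros are omitted. Tiny pseudocounts exaggerate dropouts, so verify the survivors using the log2 ratio of IgA+ to IgA− abundance with a half-read pseudocount.

Cautions: True coating differences can also produce uneven libraries. Consult the sorted cell counts and IgA+ percentages, and publish the unadjusted fit alongside the adjusted one. Where the groups share almost no range of rel_depth, sequence again to comparable depths or state that depth and biology cannot be separated.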